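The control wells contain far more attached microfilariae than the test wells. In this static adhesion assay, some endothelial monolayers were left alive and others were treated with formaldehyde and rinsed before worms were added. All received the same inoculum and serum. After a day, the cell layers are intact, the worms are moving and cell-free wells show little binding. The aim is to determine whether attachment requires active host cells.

Replace the fixed control with an unfixed monolayer whose metabolic inactivity you have verified. Aldehydes can themselves boost adherence at least tenfold, so the crowded wells cannot tell you whether normal attachment needs activity. Azide-treated cells generally bind roughly as live cells do. Do not count on quenching or gentler fixation to help.

Titrate sodium azide to the lowest dose that inactivates cells without opening gaps. Treat for two hours at 37°C, then give five warm phosphate-buffered saline washes. Because inhibition can wear off, check metabolism and coverage immediately and at 24 hours. Repeat the assay with live and coated cell-free wells, keeping serum matched and confirming worm motility.

Calculate ln(azide count/live count) for each independent experiment, and exponentiate the 90% t interval for the mean. Conclude that ongoing metabolism is unnecessary only if the interval fits your preset equivalence margin. Reduced binding with intact cells and worms suggests that activity contributes.

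Reports are few and mixed, so confirm the pattern locally, keeping fixed wells as a separate surface-modification arm.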